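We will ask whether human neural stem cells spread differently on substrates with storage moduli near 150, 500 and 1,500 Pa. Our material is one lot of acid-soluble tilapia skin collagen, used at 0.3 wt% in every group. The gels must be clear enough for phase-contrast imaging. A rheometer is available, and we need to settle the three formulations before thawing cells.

The customary first attempt would be to neutralize the collagen and run a doubling series of EDC, with NHS at half the EDC concentration. However, neutralization promotes cloudy fibrils, stiffness loses linearity at that ratio, and the lowest doses would be wasted.

We will instead fix the NHS:EDC molar ratio at 0.1 and omit neutralizing buffer. Under these conditions, 10 mM EDC is too little for a stable gel, but stiffness rises steadily from 22 to 100 mM before leveling off. Our starting EDC/NHS concentrations will be 22/2.2, 37/3.7 and 100/10 mM.

Ice-cold collagen at pH 3 will be mixed with chilled crosslinkers at constant NaCl, set overnight at 25 °C, and washed in PBS six times for 40 minutes each. Because the recipes come from one laboratory and the middle one is interpolated, we will measure 22, 50 and 100 mM gels at 37 °C after 24 hours and adjust doses between neighboring points. Spreading on vitronectin-coated gels will be analyzed against measured modulus.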